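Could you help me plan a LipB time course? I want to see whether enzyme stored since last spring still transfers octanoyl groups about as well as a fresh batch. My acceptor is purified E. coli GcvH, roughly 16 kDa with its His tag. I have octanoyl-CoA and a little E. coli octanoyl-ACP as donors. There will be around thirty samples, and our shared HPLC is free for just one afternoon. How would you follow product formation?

Put the series on ordinary 12% SDS-PAGE and look for product beneath the starting band. Although 126 Da sounds invisible, mass is misleading for this small acidic acceptor, and octanoylation makes it run noticeably faster. Expect poorer separation from a 12% native gel.

1. For each batch, combine 5 µM enzyme, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Incubate at 30 °C alongside an enzyme-free tube.
2. Withdraw samples every five minutes for half an hour, and again at two hours. Stop each immediately in SDS loading buffer, at 1× final, and freeze at −20 °C.
3. Find running conditions that split an apo-plus-endpoint mixture cleanly, then run the series with apo and enzyme-free controls.
4. Compare how quickly the lower band's share of total GcvH grows. Calibrate against known mixtures before quoting percentages.
5. Use your HPLC afternoon on selected parallel aliquots quenched in 0.1% trifluoroacetic acid, and verify the product by intact mass.

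If you try octanoyl-ACP, add a donor-only lane, since ACP runs near 18 kDa and can pass for GcvH.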